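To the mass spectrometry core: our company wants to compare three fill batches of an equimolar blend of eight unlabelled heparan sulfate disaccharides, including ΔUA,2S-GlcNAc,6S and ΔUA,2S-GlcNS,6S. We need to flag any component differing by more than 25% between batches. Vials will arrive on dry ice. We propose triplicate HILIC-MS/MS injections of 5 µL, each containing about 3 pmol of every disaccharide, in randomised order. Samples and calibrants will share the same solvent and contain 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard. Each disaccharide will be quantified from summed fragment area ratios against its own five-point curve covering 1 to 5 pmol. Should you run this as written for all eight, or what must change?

The internal standard is the only deliberate addition, so its contribution comes first. At 20 ng/mL, a 5 µL injection contains 0.1 ng, or about 0.18 pmol. An N-propionyl disaccharide could carry related N-acetyl or N-sulfo material from its manufacture, matching the two named analytes. However, even 5% contamination would add only 0.009 pmol to 3 pmol, or 0.3%, equally in samples and calibrants. That cannot disturb a 25% threshold.

Interference in the opposite direction also needs considering, since each analyte is roughly seventeen times more abundant. The standard is 14 Da heavier than ΔUA,2S-GlcNAc,6S and 24 Da lighter than ΔUA,2S-GlcNS,6S. Ordinary isotope peaks, sodium adducts and sulfate losses do not match those gaps.

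The analytes can also contribute to one another's signals. Sulfate loss in the source produces ions matching less sulfated components, but these appear at the parent's retention time, and HILIC ordinarily separates them. The usual set of eight includes two pairs of 2S and 6S positional isomers that share fragments. Summed areas therefore rely on distinct peaks, which a suitable HILIC method provides and the planned calibrants will show without extra injections.

Solvent and counterions affect peak shape and ionisation, but the solvent is matched and these are dilute, defined blends. Individual curves account for different response factors. A 25% change from 3 pmol gives 2.25 or 3.75 pmol, both well inside the calibration range. Dry ice limits degradation, randomisation spreads drift across batches, and typical triplicate precision is comfortably finer than the difference sought.

Run all eight as written, confirming in the calibrant chromatograms that the positional isomers integrate as separate peaks. Confidence is high that the method will detect the specified differences between the submitted vials.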